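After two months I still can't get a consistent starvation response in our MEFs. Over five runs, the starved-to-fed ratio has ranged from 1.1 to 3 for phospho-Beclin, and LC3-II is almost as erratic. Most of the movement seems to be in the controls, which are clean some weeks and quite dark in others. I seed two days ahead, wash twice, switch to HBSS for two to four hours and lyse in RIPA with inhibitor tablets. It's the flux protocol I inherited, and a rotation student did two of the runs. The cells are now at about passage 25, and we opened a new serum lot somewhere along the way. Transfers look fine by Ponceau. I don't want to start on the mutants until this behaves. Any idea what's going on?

My best bet is that your fed controls are partly starved some weeks. After two days in the same medium, fast-growing MEFs can be crowded and short of nutrients, which raises the baseline and shrinks your ratio. These are the causes I'd consider, in order.

- Density and spent medium are the likeliest. Seed a counted number the day before, aim for 60 to 70% confluence, and give every well fresh, warm complete medium two hours before starting.
- Your flux protocol may put bafilomycin in the fed controls, so check which runs had it and for how long. Besides building up LC3-II, it can raise Beclin phosphorylation at S90 in fed cells, possibly through oxidative stress. That's uncertain in MEFs and at other sites, so compare fed wells with and without it.
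- Handling may differ between runs or people. Washing controls in HBSS or leaving them in PBS can start a response, so wash them with complete medium and lyse one plate at a time on ice. Check that your tablets include phosphatase inhibitors, since many cover only proteases.
- The serum lot could have shifted the baseline, though that should produce a step change. Compare its opening date, and who did each run, with the dark controls, then stick to one lot.
- The cells may have drifted. Passage 25 is very late for primary MEFs but less worrying for immortalized ones. Test for mycoplasma either way.

To separate these in one run, seed at your usual density and at half that, and harvest each drug-free with old medium, with refreshed medium, and after two hours in HBSS. Add a refreshed well with bafilomycin, and one with the old serum if any remains. Run everything on one gel, normalizing phospho-Beclin to total Beclin. If refreshing or thinning the cells clears the controls, you have your fix. Phospho-S6K is a helpful check, as it should be strong in fed cells and nearly gone after starvation.

Fix starvation at two hours from now on, with fed and starved wells each with and without 100 nM bafilomycin, because LC3-II alone can rise or fall as turnover speeds up. Take the phospho-Beclin ratio from the drug-free pair.

If the controls still wander, thaw an early vial. I'd start the mutants once three consecutive runs agree.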